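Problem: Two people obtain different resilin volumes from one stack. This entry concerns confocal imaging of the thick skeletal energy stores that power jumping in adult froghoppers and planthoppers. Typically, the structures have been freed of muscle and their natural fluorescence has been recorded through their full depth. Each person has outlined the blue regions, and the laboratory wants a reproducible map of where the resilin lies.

Both chitinous cuticle and resilin can fluoresce blue under a 405 nm laser. That line also lies far from resilin's excitation optimum near 320 nm. Blue outlines therefore tend to include cuticle, and agreeing on a threshold would only make the error consistent.

Create the missing contrast with a stain. First photograph each specimen in wide-field ultraviolet, which does reveal the resilin. Then immerse it overnight in Acridine Orange at 0.01 mg/ml, made up in PBS with 1% Triton X-100.

Acquire two channels. For resilin, illuminate at 488 nm and detect at 520–580 nm. For cuticle, illuminate at 405 nm and detect at 410–465 nm. The dye far outshines cuticle in the first channel, and an unstained specimen shows how much detector offset will remove the remainder. Outline resilin from the dye alone, and treat blue material outside it as cuticle.

Have both people repeat the segmentation across several thresholds. Their outlines should agree with the ultraviolet images, a necessary check because Acridine Orange also binds other substances.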